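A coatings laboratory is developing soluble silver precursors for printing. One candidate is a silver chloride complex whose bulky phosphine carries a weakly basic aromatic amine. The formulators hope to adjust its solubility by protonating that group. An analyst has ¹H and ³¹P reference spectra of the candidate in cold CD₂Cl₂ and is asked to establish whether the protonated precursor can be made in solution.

Question 1. Which acid should the analyst choose, and why?

She should use one equivalent of HCl, delivered as a 4 M dioxane solution (0.25 µL per µmol) with dry ice cooling. Its chloride is thought to join the silver, producing an inner salt that stays dissolved and phosphine-bound. Triflic acid looks less intrusive, yet can yield phosphonium triflate and precipitated AgCl even cold. HBF₄ is suspect too, although untried.

Question 2. Suppose the new phosphorus resonance has no structure at −70 °C. Has the metal gone?

It may well still be there. She should record proton-decoupled spectra at −60 °C and then −50 °C. An emerging broad doublet indicates attached silver, and an N–H cross peak in ¹H–¹⁵N HSQC locates the proton. A phosphorus singlet accompanied by a P–H doublet in the proton spectrum indicates loss.

Question 3. Would success show that the precursor is usable at room temperature?

No, it may decompose slowly above −50 °C. That boundary is known for only one ligand, whose dichloride structure was inferred computationally. She must find her compound's limit by following its spectra over time.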